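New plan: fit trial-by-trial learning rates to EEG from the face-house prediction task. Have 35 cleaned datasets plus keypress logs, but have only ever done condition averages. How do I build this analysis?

I'd fit a learning model to the keypresses, then regress single-trial EEG on its trial-by-trial estimates. Standard Rescorla-Wagner gives one learning rate per person, so you need a model whose rate changes, and ideally a task with reversals or drifting probabilities.

Start by aligning the logs with the epochs. Run the model on the full trial sequence and only afterwards drop trials with rejected EEG, because people still learned from them. Checking that face and house labels match in both files catches most alignment errors.

Then build it in this order:

- Fit Rescorla-Wagner as a baseline and a Pearce-Hall hybrid for a varying rate. Use a softmax rule if keypresses were predictions, or model log reaction time as a function of surprise if they were classifications. Use 10 to 20 starting points per fit and compare BIC.
- Simulate about 100 participants on your actual sequences and refit them, to check that you can recover the parameters and the right model.
- Export each trial's learning rate and absolute prediction error, z-score them within participant and check their correlation. Above roughly 0.7, their effects become hard to separate.
- Take outcome-locked epochs from −200 to 800 ms at about 250 Hz. For each person, channel and time point, regress voltage on both estimates, plus trial number and stimulus category, since faces evoke a much larger N170.
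- Test the 35 coefficient maps against zero with a cluster permutation test, using about 5,000 permutations. MNE-Python and LIMO EEG both handle the regression and group statistics.

Try the pipeline first with only face versus house as a predictor. It should reproduce your familiar difference wave. For the learning effects, the likeliest place is the P3, at around 300 to 500 ms.

If you manipulated volatility, the Hierarchical Gaussian Filter in TAPAS is a good alternative because it tracks that explicitly. If the fixed rate fits best, use its prediction errors as your EEG regressor.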